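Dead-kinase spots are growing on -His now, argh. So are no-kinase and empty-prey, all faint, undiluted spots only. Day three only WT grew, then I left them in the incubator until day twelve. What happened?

That's almost certainly background from twelve days in the incubator, and your day three result stands. The HIS3 reporter is slightly leaky, and an undiluted spot contains enough cells, stored histidine and nutrients from dying neighbours to creep into view given time. The giveaway is that the no-kinase and empty-prey controls came up just as faintly, so there's nothing specific to the dead kinase.

Score the experiment from day three, when only WT grew. If you didn't photograph it then, respot from fresh cultures: wash in water, adjust to an OD600 of about 0.5, and spot 5 µl of tenfold dilutions on -His and on a matching plate with histidine as a loading control. Image on days three to five, and choose your cutoff beforehand. If you can't score them on time, wrap the plates and move them to 4°C.

You only need to change the assay if the negatives start appearing within that window. In that case, try 1, 2.5 and 5 mM 3-AT and use the lowest concentration that keeps them blank while WT still grows.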